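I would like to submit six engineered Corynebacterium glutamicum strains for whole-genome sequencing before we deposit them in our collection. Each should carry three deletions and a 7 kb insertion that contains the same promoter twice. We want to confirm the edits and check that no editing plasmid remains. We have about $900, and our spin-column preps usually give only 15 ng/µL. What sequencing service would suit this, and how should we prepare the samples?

I would use a Nanopore bacterial genome service, such as Plasmidsaurus or SeqCenter. Long reads can span the whole insertion and its flanks, whereas short reads may not resolve the repeated promoter. Expect roughly $100 to $150 per strain, but check current prices. Ask for at least 50-fold coverage and the raw reads, and include the parent if affordable. Adding Illumina is worthwhile only if you need certainty about single bases, and would probably exceed your budget.

Your preps need improving, since providers often want about 50 ng/µL. The usual problem with C. glutamicum is poor lysis. Harvest 3 to 5 mL in late exponential phase, treat with 20 mg/mL lysozyme at 37 °C for one to two hours, then continue with proteinase K and RNase A. Avoid vortexing, elute in 40 µL of warm buffer, and quantify by Qubit. If yields stay low, concentrate pooled preps with magnetic beads or send pellets for extraction.

Compare each assembly with its intended genome, and map the raw reads against the editing plasmid backbone to catch free or integrated copies. Because small plasmids can be underrepresented, confirm loss by backbone PCR and antibiotic sensitivity.

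Make the deposit stocks from the same single-colony cultures that you sequence.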